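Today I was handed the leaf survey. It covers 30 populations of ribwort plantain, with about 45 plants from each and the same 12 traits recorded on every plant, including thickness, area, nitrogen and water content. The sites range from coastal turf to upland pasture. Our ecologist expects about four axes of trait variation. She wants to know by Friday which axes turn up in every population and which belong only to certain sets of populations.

My first thought is to run a PCA per population and call axes shared if Tucker congruence reaches .95. But each PCA would chase the noise in its own 45 plants, and rotation could blend general axes with local ones. Even rotating for maximal congruence often leaves exactly shared axes below the cutoff, so a .89 would tell me little. I should impose sharing and see what it costs, using common and cluster-specific simultaneous component analysis.

I'll standardize within populations and take Q = 4 components from the ecology. Scree plots often suggest too few, so I'll also try five.

For population i in cluster k, my model is Xᵢ ≈ Fᵢ[C, Bₖ]ᵀ. C has Q−s loading columns that are identical everywhere, Bₖ has s columns for that cluster, and the scores Fᵢ are uncorrelated with unit variance in each population.

I'll start C from the pooled PCA and Bₖ from each cluster's residuals. Then I'll take the SVD Xᵢ[C, Bₖ] = UDVᵀ and set Fᵢ = √nᵢ·UVᵀ, where nᵢ counts plants. Regressing all stacked data on the common scores updates C, and regressing each cluster's data on its specific scores updates Bₖ. I'll alternate until convergence.

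The clusters are unknown, so I'll move each population to its best-fitting cluster and refit until none moves, keeping the best of 25 random partitions plus one from the all-specific model. A scree test on all-specific fits will set the cluster count.

Now comes the deciding step. For s = 0 through Q, I'll record R(s) = 1 − residual SS/total SS and maximize [R(s)−R(s−1)]/[R(s+1)−R(s)]. That ratio cannot choose everything shared or nothing shared, so I need the plot too.

I'll report C as shared, rotate it separately from each Bₖ, and check agreement across starts and neighboring solutions. Similar local axes can masquerade as common, and if Q and the clusters are both uncertain, I should treat the exact model as provisional.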